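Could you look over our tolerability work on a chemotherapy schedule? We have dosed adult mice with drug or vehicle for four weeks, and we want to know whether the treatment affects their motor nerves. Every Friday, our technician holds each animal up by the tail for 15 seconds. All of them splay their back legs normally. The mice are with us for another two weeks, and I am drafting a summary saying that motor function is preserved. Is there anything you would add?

The detail that stands out is the 15 seconds. Mice with slight nerve damage may splay normally for a couple of minutes before their legs drift together, whereas healthy animals generally hold the spread for six. So far, you can claim only "no clasping within 15 seconds".

With ethical approval, video each mouse hanging by its tail from a fixed support for six unbroken minutes, belly toward the lens, and take it down if distressed. Have someone unaware of treatment measure the angle between the back legs, using landmarks and frames agreed in advance. Average it per animal over 1–2 minutes and over 4–5 minutes. Compare drug with vehicle chiefly on the later value, and subtract early from late to show any progressive closure.

These timings are not established for drug-induced damage, so graph each minute and confirm that vehicle mice stay spread. Add rotarod and nerve conduction measurements, since narrowing can have other causes and normal posture cannot rule out neuropathy. State the suspension time in your summary.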